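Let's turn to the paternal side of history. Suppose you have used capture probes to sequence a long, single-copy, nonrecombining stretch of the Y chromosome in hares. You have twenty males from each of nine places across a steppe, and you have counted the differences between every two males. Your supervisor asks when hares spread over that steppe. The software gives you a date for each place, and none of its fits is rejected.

Are you finished? Think about what the spatial expansion model can draw: a spike at zero and one hill. Like mitochondrial DNA, your sequence has a single genealogy, and two expansions can leave two hills. The model tends to climb the dominant one, and the test may never object. If one hill lies three times farther out, places with identical histories can differ threefold in date.

So first, and above all, look. Wherever you have variation and at least ten males, lay the fitted mismatch curve over the real one. Which hill did τ take?

Second, merge places with no major barrier between them, even differentiated ones, because chance erases hills locally. Structure can also build hills, so go back and find them within places.

Third, decide. One consistent hill that fits lets you quote τ with its bootstrap interval. Two recurring hills, or two camps of τ, must never be averaged.

Fourth, simulate both stories, perhaps by adapting SPLATCHE. For the double story, let one grid fill, then send roughly 50 founders into a vacant one. Start from 50 by 50 demes holding 50 each, with migration 0.1 and growth 0.2. Tailor those to male hares, time the events from your hills, and sample as you did in the field.

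Fifth, run each story 1,000 times and hold your data against the average and the 95% envelope. Do single runs differ as your places do? And don't demand a significant Tajima's D or Fu's Fs, since both can miss double expansions.

Sixth, multiply each supported hill's mode by years per generation, and divide by twice the sequence length times the Y mutation rate per site per generation. Show ranges across places and rates. A rate ten times slower means dates ten times older.

Finally, stay cautious, because this approach has barely been tested. Long-separated lineages can raise similar hills, so map your haplotype clusters for contact zones and see whether autosomal markers agree.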